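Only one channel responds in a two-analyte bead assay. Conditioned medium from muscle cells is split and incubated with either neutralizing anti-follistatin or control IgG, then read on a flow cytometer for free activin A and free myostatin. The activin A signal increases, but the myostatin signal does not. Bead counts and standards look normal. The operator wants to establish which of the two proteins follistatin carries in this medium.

The usual first move is to try more sensitive myostatin beads, which will not help if myostatin never left follistatin. Neutralizing antibodies can dislodge one partner while sparing another that binds an overlapping surface. Whether yours does needs testing. Form each complex separately on immobilized follistatin, and only afterward add antibody or isotype, maintaining the ligand concentration. Wash after about six hours and measure bound ligand. One minus the background-corrected ratio of antibody to isotype signal gives the fraction released. Without demonstrated myostatin release, the quiet channel cannot exclude a bound pool, so switch to a proven displacer.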